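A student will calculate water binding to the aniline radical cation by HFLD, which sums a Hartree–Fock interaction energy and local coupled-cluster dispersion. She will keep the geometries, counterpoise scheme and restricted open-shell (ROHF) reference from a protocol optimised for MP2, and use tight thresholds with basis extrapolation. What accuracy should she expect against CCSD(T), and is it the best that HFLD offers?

Model answer. A setting tuned for one method is being transferred to another. A starting point's success depends on the correction added to it, so changing the correction can change which starting point wins.

Here the ranking is known to reverse. For aromatic radical cations with water, ROHF suits MP2 very well, but leaves HFLD errors of about half a kcal/mol, with no established direction. Unrestricted Hartree–Fock (UHF) roughly halves that, possibly by allowing spin polarization. She would be giving up accuracy while believing her choice validated.

Only the dispersion term needs a restricted determinant. She should form the counterpoise-corrected interaction energy from UHF energies of the complex and fragments, then add dispersion from quasi-restricted orbitals. Restricted reference energies are worth computing as alternatives only if she finds strong spin contamination, signalled roughly by ⟨S²⟩ deviating more than 0.2 in the complex or cation.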